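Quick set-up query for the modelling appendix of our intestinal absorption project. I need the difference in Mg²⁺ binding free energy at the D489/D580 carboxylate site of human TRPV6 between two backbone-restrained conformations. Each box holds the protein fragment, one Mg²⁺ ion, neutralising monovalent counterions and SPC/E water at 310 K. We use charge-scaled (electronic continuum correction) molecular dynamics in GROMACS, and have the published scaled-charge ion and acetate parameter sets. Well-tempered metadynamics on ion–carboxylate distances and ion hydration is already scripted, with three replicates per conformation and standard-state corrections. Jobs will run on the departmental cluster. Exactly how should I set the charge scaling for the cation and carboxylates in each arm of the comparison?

The calculation returns a difference between two model binding free energies, and you want it to reflect conformation alone. That requires the same charges and Lennard-Jones parameters in both arms. Tuning either conformation separately would mix a force-field difference into the structural one.

The electronic continuum correction represents missing electronic screening by dividing ionic charges by the square root of the high-frequency dielectric constant, giving about 0.75 in water. Both partners need it. Scaling magnesium alone leaves the direct attraction at 0.75 of its full value instead of about 0.56, favouring overbinding. Leaving other charged residues or counterions at full strength would similarly distort the surrounding field. SPC/E already has effective charges and needs no further scaling, and the protein's electronic dielectric is close enough to water's that a special local factor is unwarranted.

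Absolute magnesium affinity is sensitive to the factor chosen, but your subtraction removes the shared free-ion reference and much of the common contact error. Cancellation will be less complete if one conformation permits two direct carboxylate contacts and the other only one. That limits quantitative accuracy without identifying a better factor in advance. Slow water exchange is the other obvious concern, and your hydration coordinate and replicates already address it.

Use 0.75 identically in both arms: Mg²⁺ at +1.5, and D489 and D580 each at −0.75, transferring the scaled acetate carboxylate parameters and balancing the remainder on the adjacent methylene. Give other ionised groups and counterions net charges of ±0.75, retain the matching published Lennard-Jones parameters, and leave water and neutral groups unchanged. I am confident in this setup for the comparison, though less so in the absolute affinities.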